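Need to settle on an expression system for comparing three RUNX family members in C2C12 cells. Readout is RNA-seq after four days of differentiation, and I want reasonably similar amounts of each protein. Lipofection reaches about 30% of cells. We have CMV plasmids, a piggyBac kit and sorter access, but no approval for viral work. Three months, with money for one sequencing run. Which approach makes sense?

I'd make doxycycline-inducible piggyBac pools and sort them for matched expression. Transient transfection leaves most cells untransfected and fades during differentiation, while constitutive RUNX expression could alter the myoblasts before the experiment starts.

Use an all-in-one Tet-On transposon, obtaining the backbone if your kit lacks one. Give each RUNX the same small N-terminal tag, leaving the C-terminal corepressor-binding motif free, and follow it with IRES-GFP. Include a GFP-only control. Transfect low-passage cells at about 3:1 transposon to transposase, making three independent pools per construct. Start selection after 48 hours, typically with 1 to 2 µg/mL puromycin if that is your marker, and keep cells below about 70% confluence to preserve differentiation.

After two weeks, induce briefly overnight, sort the same moderate GFP window for every pool, and expand without dox. Equal GFP won't guarantee equal RUNX because the proteins may turn over differently, so titrate dox from about 10 to 1,000 ng/mL and compare them on one anti-tag blot. Do this under differentiation conditions, checking days one and four, and aim for levels within twofold. A RUNX1 blot will show how far above endogenous you are.

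For the experiment, induce as you switch to 2% horse serum, replacing medium and dox daily. Four constructs, with and without dox, in triplicate gives 24 libraries, at roughly 25 to 30 million reads each. Give the GFP control the highest dox dose used. Harvest whole wells, since myotubes sort poorly, and submit RNA only after parallel wells confirm matched protein. Stain for myosin heavy chain too, because a RUNX that blocks differentiation will change many genes indirectly.

Allow three weeks for cloning, three for selection and sorting, and three for titration and harvest, leaving about four for sequencing. If the inducible backbone is delayed, use constitutive piggyBac with EF1α or CAG, which are less prone to silencing than CMV, and differentiate soon after sorting.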